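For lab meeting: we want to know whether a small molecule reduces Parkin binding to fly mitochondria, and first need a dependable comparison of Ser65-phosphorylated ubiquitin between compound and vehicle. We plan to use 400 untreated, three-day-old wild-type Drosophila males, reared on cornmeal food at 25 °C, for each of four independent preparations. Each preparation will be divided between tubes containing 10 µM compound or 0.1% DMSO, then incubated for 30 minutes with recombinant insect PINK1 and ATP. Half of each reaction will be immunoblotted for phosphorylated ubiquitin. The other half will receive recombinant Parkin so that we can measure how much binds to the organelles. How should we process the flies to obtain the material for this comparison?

What must the material retain? I need intact mitochondria carrying outer-membrane ubiquitin, because the reaction supplies kinase but no ubiquitin. That points to fresh tissue and differential centrifugation, since freezing and detergent damage membranes.

Will untreated flies give enough signal? Their basal phospho-ubiquitin will be low, but recombinant insect PINK1 needs no depolarisation to work. Could anaesthesia distort the comparison? Brief chilling should do little, and both tubes inherit the same history. Splitting each preparation also balances contaminating organelles.

Should I protect the ubiquitin with the customary N-ethylmaleimide? That would suit a blot alone, but these organelles must also support PINK1 activity and binding by cysteine-rich Parkin. Carryover could alkylate either protein. Washing or quenching would remove free reagent without reversing modification of mitochondrial proteins, possibly including the compound's target. I could then get a convincing blot from material that binds Parkin abnormally. Omitting it risks some ubiquitin loss, which speed and cold should limit.

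Could other additives interfere? EDTA can sequester the kinase's magnesium and disturb Parkin's structural zinc, so I would leave that out too.

How would I process the flies, then? I would briefly chill each batch and gently Dounce it in about 4 mL of ice-cold 250 mM sucrose and 20 mM HEPES, pH 7.4, with EDTA-free protease inhibitors and no alkylating agent. I would filter through nylon mesh, clear twice at 600 g for five minutes, and pellet at 7,000 g for ten minutes, all at 4 °C. After two washes in inhibitor-free buffer, I would resuspend in isotonic, magnesium-containing reaction buffer and immediately divide by equal protein. After incubation, only the blot half would go into hot SDS buffer.

I am fairly confident this will give a dependable paired comparison. Since scarce ubiquitin is the remaining risk, my one precaution is a pilot with and without PINK1, confirming a kinase-dependent signal within the blot's linear range.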